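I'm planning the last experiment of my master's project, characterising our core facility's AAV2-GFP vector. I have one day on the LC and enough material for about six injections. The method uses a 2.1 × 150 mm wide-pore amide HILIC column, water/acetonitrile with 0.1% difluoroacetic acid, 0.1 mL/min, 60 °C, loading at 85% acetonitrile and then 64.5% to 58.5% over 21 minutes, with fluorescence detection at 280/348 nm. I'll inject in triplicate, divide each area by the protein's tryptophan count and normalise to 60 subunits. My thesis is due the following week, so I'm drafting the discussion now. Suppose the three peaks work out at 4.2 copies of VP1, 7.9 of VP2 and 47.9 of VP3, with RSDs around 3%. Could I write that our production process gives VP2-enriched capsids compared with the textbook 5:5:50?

An RSD of 3% makes injection noise an implausible explanation for 7.9 against 5, but a systematic error would repeat just as well. So consider what could happen to the proteins between the vial and the peak table.

On loading at 85% acetonitrile, some protein could precipitate or stick. Losing VP1 might explain 4.2, but it would not raise the VP2 to VP3 ratio from 0.10 to 0.165. That would take a selective loss of about 40% of VP3, with a still larger loss of VP1, which seems unlikely for such similar proteins. Detection is also a weak suspect, since VP2 and VP3 share their tryptophans and should respond similarly once unfolded.

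The separation is harder to dismiss. Each protein need not give just one peak, because amide HILIC responds to modifications as well as to sequence. VP3 can be oxidised, phosphorylated or truncated, and hot acid can cause some cleavage. In a gradient spanning only six percentage points, a more hydrophilic form could leave the main VP3 peak and land under a minor one, where fluorescence would count it as VP2. Very little is needed. If the true VP2 value were 5, the extra 2.9 copies would be under 6% of a VP3 pool of 50.8. I cannot say that this happens in your method, but it would give exactly your numbers with excellent RSDs, and further identical injections would not expose it.

Real enrichment is also plausible, since capsids assemble stochastically and 5:5:50 is only an approximate average. Even then, one preparation would describe that lot and could not establish a property of the process.

I am confident that these data alone would not support your sentence. Run the triplicate, and use the remaining material for SDS-PAGE with a sensitive, quantitative fluorescent stain, where modified VP3 should still run well below VP2 and you can see whether VP2 really is nearly twice VP1. For now, draft: "This lot gave an apparent VP1:VP2:VP3 ratio of 4.2:7.9:47.9. The peak assigned to VP2 exceeded the nominal proportion, which could reflect higher VP2 content or co-elution of a VP3 variant."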